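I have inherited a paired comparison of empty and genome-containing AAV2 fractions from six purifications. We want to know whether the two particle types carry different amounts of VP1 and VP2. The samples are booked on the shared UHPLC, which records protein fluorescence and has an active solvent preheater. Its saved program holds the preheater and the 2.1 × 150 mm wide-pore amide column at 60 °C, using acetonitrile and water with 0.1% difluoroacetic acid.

Fluorescence carries no label saying which protein emitted it, so an area belongs to VP1 only if the column has separated VP1 from its neighbor. In amide-HILIC, retention depends on entry into a watery surface layer, a process considered exothermic. At 60 °C that hold loosens, and AAV2's VP1 spills into the VP2 peak. I could lose about half the apparent VP1:VP2 ratio and see a false VP2 excess, all from reproducible traces with three peaks. Pairing will not rescue me, because a real VP1 difference could partly show up as a VP2 difference.

I will therefore bring both the oven and the preheater to 25 °C. With flow at 0.1 mL/min, I will load at 85% acetonitrile and try 64.5% to 58.5% over 21 minutes, recording long enough to catch the delayed peaks. VP3 should lead, followed by VP1 and finally VP2. Anything small between VP3 and VP1 will be measured on its own as probable modified VP3.

Before committing all twelve fractions, I will take one through 25, 45 and 60 °C, since the case for cooling is thinly documented and my column may differ. Opposite movements in VP1 and VP2 with an almost fixed sum will reveal overlap. I will keep the temperature that separates them best, as long as protein is recovered well and the following blank is clean.

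For each fraction, copies of protein i will be 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), where A means area and W means tryptophan count. That only approximates equal response and cannot unmix peaks.

I will also send a pair for intact mass analysis, with deconvolution, extracted ion areas pooled across each protein's proteoforms, and normalization to 60. Neither readout establishes true copy numbers, so I will present differences within pairs. If I get neither resolution nor an independent check, I will compare only combined VP1 and VP2.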